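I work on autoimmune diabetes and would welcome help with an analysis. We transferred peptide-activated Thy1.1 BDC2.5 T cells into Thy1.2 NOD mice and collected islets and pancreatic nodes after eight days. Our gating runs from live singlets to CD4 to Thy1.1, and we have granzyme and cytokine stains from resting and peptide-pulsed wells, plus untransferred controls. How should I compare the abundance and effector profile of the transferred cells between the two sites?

Your islet samples come from activated cells that have spent days beside a continuing source of their antigen. In tumours, such exposure can be accompanied by a large donor subset with no CD4, more prominent in the tissue than in its draining node. That subset is more cytotoxic and less likely to make IFN-γ together with TNF-α. Whether BDC2.5 cells do this is uncertain, since support comes from a single tumour specificity, but your files can answer it.

Move Thy1.1 directly below live singlets, setting its threshold on the untransferred mice. Use everything in that gate for the comparison between sites. Your present order could selectively shrink the islet count, hide granzyme expression and inflate polyfunctionality, and widening it to include dim events would still miss negative cells.

Next, plot CD4 within donors from the resting wells, as peptide can lower it during the assay. Give the negative fraction for each site, and show each subset's profile beside the total. If negative cells appear, confirm that they express TCRβ, lack other lineage markers and respond to peptide.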